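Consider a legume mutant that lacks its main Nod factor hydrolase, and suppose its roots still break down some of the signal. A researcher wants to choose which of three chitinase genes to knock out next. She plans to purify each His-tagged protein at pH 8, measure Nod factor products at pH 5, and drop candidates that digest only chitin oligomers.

Before dropping anything, compare each usual preparation with a fresh one from the same pellet, extracted at pH 7.5 and immediately given glycerol and neutralised on elution. At low conversion, product ≈ active enzyme × turnover rate × time. A capable enzyme's product can therefore go undetected, perhaps through preparation losses, acid suppression or inherent slowness, with no clear favourite among them. Fix protein amount and time (12 hours), then cross both preparations with pH 5 and pH 7, including empty-vector and oligomer controls. Retain negative candidates until more enzyme, other Nod factors and a known hydrolase have also been tried.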